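A virologist would naturally expect antibodies against a protein subunit to detect the precursor containing it. Yet on blots, pooled antibodies to HIV's gp41 can stain the free subunit strongly and, for unknown reasons, miss the probable precursor, which then gets misidentified. Bright staining of one form guarantees nothing about another.

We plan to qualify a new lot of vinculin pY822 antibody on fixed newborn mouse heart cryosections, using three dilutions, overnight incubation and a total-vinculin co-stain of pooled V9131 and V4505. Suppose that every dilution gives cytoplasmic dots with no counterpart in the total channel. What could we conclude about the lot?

This test treats a reference stain as complete, so any form it overlooks will look spurious. Our pooled monoclonals match the gp41 cocktail, and the dots match the unrecognised precursor. We could reject a good lot.

Poor overlap cannot decide the matter. In developing mouse heart, pY822 is mostly punctate and cytoplasmic, and both monoclonals miss it, perhaps because its conformation differs. Judge the lot as follows.

1. Stain newborn wild-type and non-phosphorylatable Y822F hearts together, marking cardiomyocytes with alpha-actinin.
2. Image cell interiors in single confocal planes at identical settings.
3. Accept the lot if puncta appear in wild type and disappear in the mutant.
4. Without mutant tissue, require phosphatase sensitivity and agreement with a second phospho-antibody, and record the validation as weaker.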